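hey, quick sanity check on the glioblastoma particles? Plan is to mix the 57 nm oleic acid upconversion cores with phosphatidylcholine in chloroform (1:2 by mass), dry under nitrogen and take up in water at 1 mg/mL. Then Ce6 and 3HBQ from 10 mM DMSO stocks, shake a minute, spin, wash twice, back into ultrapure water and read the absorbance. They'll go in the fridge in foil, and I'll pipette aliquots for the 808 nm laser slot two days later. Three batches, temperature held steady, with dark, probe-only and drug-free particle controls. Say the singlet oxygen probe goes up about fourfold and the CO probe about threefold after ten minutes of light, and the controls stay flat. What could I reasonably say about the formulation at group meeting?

The obvious reading is that 808 nm light makes your loaded particles produce both singlet oxygen and CO. Flat dark controls show that it takes light, flat probe-only and drug-free controls show that it takes the cargo, and the steady temperature takes care of bulk heating.

The thing I'd wonder about is the two days in the fridge, since neither drug is covalently attached and some could leave the lipid. But both favour that layer, and cold ultrapure water offers no protein or other membranes to draw them out. Ce6 is the more likely to escape because of its carboxyl groups, though it is poorly soluble in unbuffered water. More importantly, leakage pushes the wrong way to fool you. Neither drug absorbs appreciably at 808 nm, so both depend on the cores, and molecules that drift away are excited much less efficiently. Any loss would shrink your signals, and you'd have measured these rises after it had already happened.

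So the straightforward reading holds. At group meeting, you could say that across three batches, after two days of cold, dark storage, the formulation generated singlet oxygen and released CO in aqueous suspension under 808 nm light, raising the respective probe signals about fourfold and threefold in ten minutes while the controls stayed flat.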